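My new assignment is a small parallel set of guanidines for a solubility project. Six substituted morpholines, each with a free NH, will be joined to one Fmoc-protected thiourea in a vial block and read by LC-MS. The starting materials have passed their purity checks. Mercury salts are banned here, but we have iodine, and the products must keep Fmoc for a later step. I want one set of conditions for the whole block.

The usual choice would be iodine with 2,2,6,6-tetramethylpiperidine (TMP), but that base is a secondary amine just like my substrates. Its methyl groups do not stop it from attacking the intermediate carbodiimide. Against a morpholino NH, it competes well enough to give the main side products, and trimming the amount does not remove the competition.

I want N-ethylmorpholine (NEM) instead. Having no NH, it cannot end up as a stable guanidine, and it is mild enough that a large excess improves the yield without costing me Fmoc.

As a first attempt, each vial gets 0.055 mmol of amine in 1–2 mL of dry dichloromethane, 15 mg of iodine, 127 µL of NEM and, last, 0.050 mmol of thiourea. I will stir at room temperature and look for a neutral mass of thiourea + amine − 33.99 Da. Thiourea − 15.98 Da would mean that water has made the urea.

My amines go beyond the established morpholino substrates, so I will pilot them, comparing 5, 10 and 20 equivalents of NEM before filling the block.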